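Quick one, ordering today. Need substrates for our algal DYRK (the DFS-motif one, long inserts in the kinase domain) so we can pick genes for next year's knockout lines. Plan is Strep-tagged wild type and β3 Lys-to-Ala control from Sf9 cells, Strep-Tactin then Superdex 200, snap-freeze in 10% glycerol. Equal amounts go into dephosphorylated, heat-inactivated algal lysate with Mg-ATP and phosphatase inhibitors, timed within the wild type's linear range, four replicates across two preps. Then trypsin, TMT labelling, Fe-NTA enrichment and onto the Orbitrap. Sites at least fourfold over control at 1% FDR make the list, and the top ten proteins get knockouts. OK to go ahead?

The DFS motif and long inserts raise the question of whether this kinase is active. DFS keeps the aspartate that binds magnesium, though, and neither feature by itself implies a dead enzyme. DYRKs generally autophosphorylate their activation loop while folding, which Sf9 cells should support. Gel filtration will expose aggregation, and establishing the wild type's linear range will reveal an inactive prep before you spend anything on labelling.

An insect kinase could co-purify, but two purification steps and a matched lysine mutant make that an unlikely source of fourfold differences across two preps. Real substrates, however, reach fourfold only if that mutant is nearly dead. What shows that it is? Only analogy with conventional kinases, and this enzyme has an altered magnesium-binding motif and long inserts in the very domain that holds ATP. It may rely less on the β3 lysine than they do. If the mutant kept over a quarter of wild-type activity, genuine sites would fall below your cutoff, and TMT ratio compression narrows that margin further. Timing the wild type would not reveal this, and replicates would not fix it. I can't predict the residual activity, but it is cheap to measure and could empty your list.

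I would order today, adding catalytic Asp-to-Asn and activation-loop Tyr-to-Phe constructs. Before any labelling, compare equal amounts of wild type and each mutant on a generic substrate under linear conditions, beside a mock purification. Then run the screen with a soluble mutant whose activity is near background.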